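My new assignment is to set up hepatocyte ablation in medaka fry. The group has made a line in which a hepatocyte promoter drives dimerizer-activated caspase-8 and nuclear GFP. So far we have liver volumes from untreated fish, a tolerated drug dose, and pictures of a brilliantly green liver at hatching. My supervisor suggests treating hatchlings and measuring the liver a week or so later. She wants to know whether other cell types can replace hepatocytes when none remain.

Her question depends on leaving essentially no hepatocytes, so I first need to know when this liver stops its fastest growth. Green fluorescence cannot tell me that. In the zebrafish pancreas, acinar cells glow well before their division slows, and ablating them then spares a few percent that quickly regrow. Waiting for the slowdown removes virtually all of them. The likely reason is that immature cells express the transgene too late to meet the drug. That mechanism is unconfirmed, and I must test whether the rule carries over to medaka liver.

First, I will give untreated fry 48-hour EdU pulses at successive ages under our own feeding and temperature conditions. Plotting the labeled fraction of hepatocytes against age should show where proliferation drops.

Second, I will run pilot ablations before and after that drop, using the same dose and duration in both. The exposure time has to be worked out for this line.

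Third, I will fix fry at washout and 2, 4, 6 and 8 days later, always after two days of EdU. The fraction remaining is treated hepatocyte volume over the volume in untreated fry of equal age. I will read completeness at days 2–4, because corpses inflate the first measurement and regrowth can make both schedules look the same by the last.

Fourth, I will count GFP-positive nuclei so that debris is not scored as living cells, and check two hepatocyte transcripts by qPCR.

Fifth, I will score GFP and EdU together through day 4. If double-positive cells are common, I will try older fry. Raising the dose cannot reach cells that have yet to express the construct.

Finally, I will stain for duct and progenitor markers, since even a clean ablation spares cells outside the promoter's reach. Assigning the recovery to them will require permanent lineage labeling.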